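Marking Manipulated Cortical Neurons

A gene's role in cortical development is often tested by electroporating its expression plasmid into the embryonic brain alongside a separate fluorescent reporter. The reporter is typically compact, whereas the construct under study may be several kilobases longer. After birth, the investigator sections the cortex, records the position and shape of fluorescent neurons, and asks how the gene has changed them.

Match the reporter to the effector in length, and confirm similar supercoiling by running both uncut on a gel. Small, supercoiled DNA appears to penetrate farther from the ventricle, reaching earlier-born cells that settle deeper. Larger DNA favors later-born, superficial neurons, the reverse of what dilution predicts. A compact reporter can therefore mark deep neurons lacking the effector, even at equal molarity. Evidence is limited, especially for supercoiling, so verify that a size-matched fluorescent pair shows no depth offset within each brain. Mismatch lengths when you want staggered cohorts.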